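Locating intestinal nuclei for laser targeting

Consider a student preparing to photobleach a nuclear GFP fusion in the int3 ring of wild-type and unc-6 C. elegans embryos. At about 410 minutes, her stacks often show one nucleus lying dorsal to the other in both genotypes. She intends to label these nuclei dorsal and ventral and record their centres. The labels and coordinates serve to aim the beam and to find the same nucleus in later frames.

Take the positions directly from the nuclear fluorescence, as planned. Orient the embryo, identify the int3 pair, and find the plane in which each nucleus is sharpest. Record its centre, place the bleach region inside it, and take a fresh image just before firing in case it has drifted. Then image often enough to follow that nucleus without ambiguity, finishing before the embryo begins to move.

Similar images do cause trouble when they are used to decide whether an intestinal ring has rotated. Nuclei can lie dorsal and ventral while the cells around them remain left and right, which hides most of the rotation defect in unc-6 embryos. Answering that question requires membrane-labelled cell boundaries, judged against the dorsal and ventral midlines.

Here, the coordinates are used to hit a nucleus and find it again. The object being imaged is the object whose position matters, and nothing is inferred about the arrangement of the cells. A dorsal nucleus is a dorsal target whether or not its ring has turned, so the nuclear signal is sufficient.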